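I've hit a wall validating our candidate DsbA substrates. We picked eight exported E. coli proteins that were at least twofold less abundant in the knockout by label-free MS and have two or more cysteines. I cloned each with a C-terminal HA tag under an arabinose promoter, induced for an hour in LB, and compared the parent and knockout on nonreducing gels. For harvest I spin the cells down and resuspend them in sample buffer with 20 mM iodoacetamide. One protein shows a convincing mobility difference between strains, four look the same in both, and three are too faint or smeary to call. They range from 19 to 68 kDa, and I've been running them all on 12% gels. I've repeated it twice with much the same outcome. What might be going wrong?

Most likely your assay can't see the disulfides. Iodoacetamide adds only 57 Da per thiol, so you are relying on the disulfide itself to change mobility, and short loops often make no visible difference. Your four unchanged proteins could still be substrates.

I'd make these changes, in order of importance:

1. Trap with acid and use a larger label. Add TCA directly to the culture to 10%, which also prevents oxidation during the spin. Ice for 20 minutes, pellet and wash twice with cold acetone. Label for an hour at 37 °C with fresh 15 mM AMS in 100 mM Tris pH 7.5, 1% SDS and 1 mM EDTA. AMS adds about 0.5 kDa per thiol, so above roughly 40 kDa, try 2 to 5 mM PEG-maleimide (2 or 5 kDa).
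2. Recover the faint proteins. Reduced substrates are often degraded or form mixed disulfides. Run a DTT-treated lane, where a smear collapsing into one band indicates disulfide-linked material. If the protein is faint only in the knockout, try 30 °C or a degP background. If it is faint in both, load more and check the construct.
3. Limit background oxidation and overexpression. Cystine in LB can oxidize proteins without DsbA, so use minimal glycerol medium without cysteine or cystine. Titrate arabinose from 0.002 to 0.2% and take the lowest usable level.
4. Match the gel to the protein, using 15% for the smallest and 8 to 10% for the largest.

Start with your one positive and two unchanged candidates. For each, run both strains beside an unlabeled sample and one that was DTT-reduced, reprecipitated and labeled. If those two standards don't separate, fix the label or gel first. If they do, look for a move toward the reduced standard in the knockout, which plasmid-borne dsbA should reverse.

A candidate that stays oxidized isn't ruled out, because in aerated cultures some substrates form disulfides without DsbA, probably by air oxidation. Retest both strains in completely filled screw-cap tubes beside an aerated pair, adding 40 mM fumarate to all to support growth on glycerol. Induce after a few doublings and add TCA immediately on opening. A shift only in filled tubes shows dependence under low oxygen, though not necessarily in air.

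Expect some true negatives, since losing DsbA also changes expression through envelope stress responses. RT-qPCR on the native genes will help identify those indirect hits.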